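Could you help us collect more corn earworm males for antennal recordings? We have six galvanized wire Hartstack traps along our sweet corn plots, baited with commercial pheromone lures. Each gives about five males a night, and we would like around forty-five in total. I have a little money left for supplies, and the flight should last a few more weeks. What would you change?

The natural first move is to buy more of the same traps, but each would share a weakness. Males appear to find a trap by its brightness against the crop as well as its scent, and gray wire shows up poorly. Spend the money on white cheesecloth.

1. Wrap the outside of three traps, using the same weave and number of layers. Fasten the cloth separately on cone and collector, leaving the entrance and funnel open.
2. Pair each with a bare trap. Center identical lures in the entrances and keep leaves from hiding them.
3. Swap positions within pairs nightly for several full rotations.
4. Compare raw counts and each trap's share of its pair's nightly total. Check that the males survive well enough for recording.
5. If the cloth helps, wrap the rest, and replace it as it darkens.

You need about half again your present catch, which is plausible. The gain ranges from somewhat less than that to severalfold for unknown reasons, so get your own figure before booking extra recording sessions.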